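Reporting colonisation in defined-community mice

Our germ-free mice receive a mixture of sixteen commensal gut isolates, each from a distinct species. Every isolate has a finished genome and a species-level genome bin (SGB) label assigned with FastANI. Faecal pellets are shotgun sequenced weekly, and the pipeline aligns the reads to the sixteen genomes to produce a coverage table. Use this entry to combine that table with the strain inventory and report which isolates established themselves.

1. Confirm the source of the table, because this determines how to join it. With a marker-based profiler such as MetaPhlAn, all isolates in a bin can appear under an SGB other than their nearest whole-genome match, even with the matching database. Such tables call for profiling simulated reads from every bin, adopting consistent alternative labels and rescuing genomes that missed the identity cutoff. Our pipeline aligns reads to the isolates' own genomes, so that check is unnecessary and a direct join is correct.

2. Match each genome identifier in the table to its inventory record. The identifier names the very assembly that received the reads. Confirm that all sixteen match exactly once, so that a typing error cannot drop or duplicate a strain.

3. Carry the FastANI label along as a description. Readers need a recognisable name, but revising that name would not move any reads between genomes.

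4. Review the depth and breadth of coverage for each genome, applying one detection rule to all samples. Reads spread along a genome support presence, whereas a pile confined to a conserved region may come from another community member.

5. Divide each detected genome's mean depth by the sum of those depths in the sample. This gives relative abundance without favouring longer genomes, as raw read counts would.

6. Plot each isolate by mouse and week. Continued detection supports establishment, while a signal seen only just after dosing may be the inoculum passing through. Report missing strains as below detection, since sensitivity depends on sequencing depth.

7. Save the joined table with the assembly versions, alignment settings and detection rule, so that later cohorts can be treated identically.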